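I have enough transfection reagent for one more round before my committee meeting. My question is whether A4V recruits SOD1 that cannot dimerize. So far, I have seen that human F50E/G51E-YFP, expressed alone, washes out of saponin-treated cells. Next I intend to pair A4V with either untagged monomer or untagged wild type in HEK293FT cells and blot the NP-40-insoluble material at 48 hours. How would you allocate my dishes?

Give first priority to dishes containing each untagged protein by itself. Expect the monomer to be about as insoluble as A4V by your harvest time, despite its nearly normal fold after purification. Your current design would credit all that material to recruitment. The washout does not cover this gap, since saponin release of a fusion and NP-40 solubility of an untagged protein are different properties.

Keep each plasmid's dose constant, replace the missing partner with empty vector, and confirm comparable expression. Save the supernatants so that you can calculate an aggregation index, pellet signal divided by supernatant signal. Make sure your detection distinguishes the two proteins in mixed samples.

Spend the remaining dishes on monomer with and without A4V at 24 and 48 hours. If the monomer's solo index is close to wild type's, you can use movement into the pellet as your readout. If it is high, tell your committee only whether A4V alters its solubility. Subtracting the solo value will not yield a recruited amount, because that background may itself shift during co-expression.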